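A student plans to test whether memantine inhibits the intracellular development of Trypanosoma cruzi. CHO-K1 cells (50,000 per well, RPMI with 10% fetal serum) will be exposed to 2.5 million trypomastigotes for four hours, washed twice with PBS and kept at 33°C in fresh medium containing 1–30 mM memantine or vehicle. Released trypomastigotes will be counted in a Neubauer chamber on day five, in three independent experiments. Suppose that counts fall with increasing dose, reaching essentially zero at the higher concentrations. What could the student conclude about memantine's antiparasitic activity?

The doses are millimolar. Memantine is a lipophilic amine that accumulates in lysosomes and, as a rough guide, harms mammalian cells at a few hundred micromolar. Five days at 1–30 mM should therefore destroy most or all of the CHO cells. Because T. cruzi needs living host cells to multiply and differentiate, counts would collapse even if the drug had no direct effect on the parasite. Vehicle controls and replication cannot separate these explanations, so the student could conclude nothing about selective antiparasitic activity. The student should first measure five-day viability in uninfected cells, then repeat the infection at tolerated micromolar doses, counting amastigotes per cell alongside released trypomastigotes.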